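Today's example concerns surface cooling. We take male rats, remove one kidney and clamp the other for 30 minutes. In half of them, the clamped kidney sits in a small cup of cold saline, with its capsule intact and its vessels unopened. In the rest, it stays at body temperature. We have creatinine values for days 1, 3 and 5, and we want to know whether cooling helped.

Your first instinct is to compare the two creatinine curves and attribute the difference to cooling, and here that is right. Saline becomes a concern when it is flushed through the vessels, where it can injure a kidney more than brief warm clamping does. Laboratories disagree about that effect, so anyone flushing should check against an unflushed group. Our saline only touches the outside, and both sets of kidneys keep their blood. Go ahead and estimate the cooled-minus-warm difference over time, with confidence intervals, allowing for repeated measurements on each rat.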